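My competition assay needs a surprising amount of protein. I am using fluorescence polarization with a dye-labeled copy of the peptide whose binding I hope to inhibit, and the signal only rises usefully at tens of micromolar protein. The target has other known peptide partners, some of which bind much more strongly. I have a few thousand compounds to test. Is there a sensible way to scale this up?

Find out whether one of those stronger partners uses the same site, and if so, label it instead. Your current tracer binds weakly, and the protein needed to compensate will soak up inhibitors and understate their potency. Spin the tracer and check the supernatant too, since dyes can make peptides insoluble.

Shared key residues or a mutation that disrupts both interactions are good evidence of a common site. Choose the tightest such partner likely to tolerate dye, retain its proven fragment boundaries, and verify its solubility and Kd after labeling. For half binding, use total protein equal to that Kd plus half the tracer concentration.

Keep your original peptide unlabeled and titrate it to about twenty times its expected inhibition constant. Polarization must fall sigmoidally toward the free-tracer value. This shows that the new tracer reports on the interaction you care about and gives you a positive control.

Recheck the assay in plates with DMSO, and confirm hits by pull-down with your original partner. Compounds that block only that partner may escape this screen.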